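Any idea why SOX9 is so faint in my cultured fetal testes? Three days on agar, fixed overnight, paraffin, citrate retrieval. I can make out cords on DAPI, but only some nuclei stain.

My first bet is epitope masking, since overnight fixation is long for such small tissue. Stain an uncultured, age-matched testis alongside, and co-stain for AMH to identify Sertoli cells.

- If both testes are faint, try Tris-EDTA at pH 9 for 20 minutes at about 95°C, with primary overnight. Next time, fix for two to four hours.
- If only the explant centre is faint, with condensed nuclei, suspect hypoxia. Use smaller pieces and keep them at the air interface.
- If the explant is faint throughout and AMH is weak too, the Sertoli cells are probably declining. Check at 24 and 48 hours.

Only some cord nuclei should stain, because germ cells are SOX9 negative. If the unstained ones are large, round and central, your pattern is normal.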